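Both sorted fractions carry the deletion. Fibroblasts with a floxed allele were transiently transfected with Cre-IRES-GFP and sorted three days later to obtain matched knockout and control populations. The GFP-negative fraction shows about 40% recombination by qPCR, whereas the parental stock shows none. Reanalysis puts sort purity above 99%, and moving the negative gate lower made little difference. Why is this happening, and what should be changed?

The negative fraction almost certainly contains cells that made Cre but were not green at sorting. Very little Cre is needed for permanent deletion, whereas GFP downstream of an IRES is weakly expressed and fades as the plasmid is lost. A pure sort or a lower gate therefore cannot exclude them.

1. Take the control from a separate transfection. Give parallel parental cultures Cre-IRES-GFP or a GFP-only vector (inactive Cre is better still), and sort GFP-positive cells from both at 24 to 48 hours. This also matches transfection stress.

2. Measure the remaining floxed allele against a reference locus, and confirm protein loss. Repeat after several passages, because undeleted cells can overtake a slow-growing knockout. Freeze early stocks.

3. Avoid the very brightest cells, since high Cre levels cause DNA damage and slow growth. For proliferation or senescence phenotypes, also treat wild-type fibroblasts with Cre.

If transfection gives too few cells, adenoviral Cre versus adenoviral GFP usually works well in fibroblasts and may make sorting unnecessary.

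The existing positive fraction remains useful for pilot work if deletion is near complete, but the negative fraction should be retired as a control. Genotyped clones could be recovered from it if the line is immortalized, though clonal variation makes repeating the transfection the better choice.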